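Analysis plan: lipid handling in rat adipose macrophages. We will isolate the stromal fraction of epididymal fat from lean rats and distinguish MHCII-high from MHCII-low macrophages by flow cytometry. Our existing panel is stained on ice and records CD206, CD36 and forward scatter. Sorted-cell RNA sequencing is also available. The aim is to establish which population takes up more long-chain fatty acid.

The primary outcome will be BODIPY C16 uptake, because cold CD36 staining can order subsets backwards. In the naive mouse peritoneum, small MHCII+CD206+ macrophages stain more weakly than large F4/80-high residents but take up more probe. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C. Whether rat adipose cells behave similarly must be tested.

1. We will fix and permeabilize an aliquot and stain for two hours at 4 °C with Fc block, using antibodies validated for rat. Within MHCII and CD206 gates, we will compare catabolic CPT1A and SDHA with anabolic ACC1 and G6PD.

2. We will examine Cd36 and Pparg transcripts, which, like CPT1A, are higher in the high-uptake peritoneal subset. If enzymes and transcripts agree against surface staining, our prediction will follow them.

3. We will incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two washes in cold BSA-containing buffer, we will stain for viability and surface markers and acquire immediately. Paired differences within each rat will decide the ranking.

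4. We will stain CD36 on an aliquot kept cold and another warmed for 20 minutes. Each subset will get its own background-subtracted ratio of warm to cold intensity, since pooling can conceal a minority's shift. Values above one will suggest that our existing panel understates availability.

5. We will read TMRM alongside MitoTracker. Greater potential at similar mitochondrial mass would be consistent with more active catabolism.

Enzyme abundance is only a guide, so measured uptake will prevail in any disagreement. We will not infer oxidation from uptake, or CD36 dependence without blockade or deletion. Receptor internalization will remain a hypothesis.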